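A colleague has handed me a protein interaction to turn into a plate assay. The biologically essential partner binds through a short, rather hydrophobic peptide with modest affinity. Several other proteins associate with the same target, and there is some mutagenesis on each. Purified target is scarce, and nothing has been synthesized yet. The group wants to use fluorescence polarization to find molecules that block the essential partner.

The decision that matters most is which peptide carries the dye. Being essential does not make this partner a good tracer. At a protein concentration one tenth of its Kd, only about 9% would be bound, and making up the difference would spend scarce protein and make inhibitors look weaker. A dye might also push it out of solution. I cannot predict that reliably, and a distant attachment point is no guarantee. Any good ligand of the same site could report occupancy instead.

First, I will list the partners that might use that site. I am looking for shared key residues, target mutations that disrupt both interactions, and motifs that can replace each other. Low overall similarity does not exclude a candidate.

Second, I will order the tightest binder likely to remain soluble with a dye, keeping boundaries already shown to bind. The essential peptide will be ordered unlabeled. A labeled version is an optional extra, unless no competitor turns up and it becomes my starting point.

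Third, I will check tracer solubility and titrate target to measure Kd. The construct needs an exposed site, since autoinhibitory segments could hide it.

Fourth, I will set total protein to Kd × f/(1 − f) + f × L, with L the total tracer and the bound fraction f near 0.5.

Fifth, I will titrate the unlabeled essential peptide to roughly twenty times its expected inhibition constant. Polarization must fall sigmoidally toward the free-tracer value before I trust the substitute. This also establishes my positive control. I will fit the full competitive equilibrium, because IC50 overstates the inhibition constant.

Sixth, I will check affinities without labels. Calorimetry may differ severalfold, so working concentrations will come from my polarization curve, revalidated in plates with DMSO.

Finally, I will test hits in a pull-down with the essential partner. I should warn the group that hits may block both partners and that compounds selective for theirs may be missed.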